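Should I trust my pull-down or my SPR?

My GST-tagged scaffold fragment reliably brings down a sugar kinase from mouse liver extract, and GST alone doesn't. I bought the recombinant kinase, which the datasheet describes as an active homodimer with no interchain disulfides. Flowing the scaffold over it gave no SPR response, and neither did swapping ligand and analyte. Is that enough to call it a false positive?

Not yet, because both runs tested assembled kinase. Your scaffold might catch free subunits in the extract through a patch that dimerization covers. Swapping sides never uncovers it.

Split the dimer on the sensor. Amine-couple it sparsely, with light activation to favor one tether per dimer, and note the level. Apply 10 mM glycine for 30–60 seconds, then return to running buffer. Start at pH 3 and work toward pH 2, stopping at the gentlest pulse that works.

**Check that the immobilized signal levels off at half.** That is your evidence that the untethered subunits have left, and a negative means little without it. Now reinject the scaffold at 0.05–25 µM.

Keep the hit if binding rises with concentration and is specific: unrelated proteins, including GST, shouldn't stick, and your scaffold shouldn't bind an unrelated acid-treated protein. If the halved surface is also blank, drop it.

Nobody knows how often this rescues a hit. It won't work if the subunit unfolds irreversibly, and a positive doesn't establish native folding or a role in liver.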